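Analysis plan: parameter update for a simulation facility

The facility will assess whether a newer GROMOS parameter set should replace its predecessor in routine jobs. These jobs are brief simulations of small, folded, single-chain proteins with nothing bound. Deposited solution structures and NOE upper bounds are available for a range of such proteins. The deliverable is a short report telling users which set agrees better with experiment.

We will first spread the comparison over about five dissimilar proteins, with three runs per parameter set under identical conditions. A single test protein would mislead, since proteins and even replicates differ more in brief runs than related GROMOS sets do. Differences in RMSD, hydrogen bonds, surface area, secondary structure and NOE violations will be paired by protein, as these measures often pull in opposite directions.

NOE distances will be averaged as ⟨r^−3⟩^(−1/3), both per run and over pooled, equal-length runs, because separate scoring inflates violations when conformations differ. Residues dominating the violations will be inspected, and suspect assignments also scored as ambiguous, with pseudoatom corrections, under both sets.

If proteins disagree, we will enlarge the panel and fit a mixed-effects model (force field fixed, protein and nested replicate random), controlling false discoveries and dropping each protein in turn.

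Given consistent results, the report could safely say, "We provisionally prefer this set for short runs of folded monomers." Saying "This set is more accurate for proteins" would go too far. We will recommend switching only if the newer set leads across proteins and measures.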